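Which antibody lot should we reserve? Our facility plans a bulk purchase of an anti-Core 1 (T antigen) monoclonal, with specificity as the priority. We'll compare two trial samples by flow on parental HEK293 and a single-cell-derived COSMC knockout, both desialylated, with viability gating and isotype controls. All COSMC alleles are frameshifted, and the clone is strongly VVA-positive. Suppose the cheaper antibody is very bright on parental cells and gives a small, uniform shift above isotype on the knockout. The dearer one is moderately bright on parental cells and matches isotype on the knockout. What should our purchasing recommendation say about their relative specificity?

What could produce the small shift on the knockout? Dead cells are gated out. Surviving parental cells would form a bright subpopulation, and this shift is uniform in a fully frameshifted clone. Binding to Tn is plausible, since the strong VVA staining says Tn is abundant. That would count against the cheaper antibody.

But must the knockout be free of T antigen? I don't think so. COSMC is the chaperone, while C1GALT1 is the enzyme that makes Core 1, and its gene is intact. If a little enzyme folds unaided, each cell could carry a trace of real T antigen. Desialylation would expose it. Do the controls exclude this? No. The frameshifts establish loss of the chaperone. VVA shows that many glycans stop at Tn, but cannot show that all do. A sensitive, specific antibody could therefore give exactly this shift.

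Does the dearer antibody's clean result prove more? Not really. It is also dimmer on parental cells. Scale down a small shift by the same factor and it may vanish into the isotype peak. That antibody could be missing residual antigen, or have a similar cross-reaction below detection.

What would separate these readings? I would remove the enzyme itself. A desialylated C1GALT1 knockout should still be rich in Tn but lack Core 1. If the shift disappears there, it was probably real T antigen. If it persists, it points to off-target binding. I would also titrate both antibodies, including the original concentration and a comparison at matched parental brightness.

I can't say that residual Core 1 is the cause, but I am confident these data cannot rank the two. The recommendation should say that relative specificity is unresolved and that the cheaper antibody may simply be more sensitive. Reserve a lot after the C1GALT1 comparison, and choose the cheaper one if it is clean there.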